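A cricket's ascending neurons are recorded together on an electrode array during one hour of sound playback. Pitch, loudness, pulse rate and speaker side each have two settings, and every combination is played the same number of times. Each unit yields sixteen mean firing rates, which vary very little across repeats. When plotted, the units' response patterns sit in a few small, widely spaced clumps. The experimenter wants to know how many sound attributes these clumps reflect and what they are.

Suppose a unit follows one attribute, so its response vector is r = b + gx + noise, with baseline b, gain g and attribute vector x. Centring removes b, and scaling to unit length removes the magnitude of g. Responses therefore lie near the normalised +x or −x, which justifies adding mirror images and clustering by spherical k-means. Call that partition U.

A correct attribute subset should reproduce U when responses are assigned to their nearest signed attribute, giving V. Mutual information MI measures this agreement. Subtracting its chance expectation and normalising by the larger entropy H gives adjusted mutual information:

AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]).

Two attributes with correlation ρ have centres √(2 − 2ρ) apart. When strong correlation shrinks this distance, or pooled sessions widen the clusters, they merge and the maximum undercounts. Here the balanced playback makes ρ zero, and the single recording gives narrow clumps, so merging is not a concern.

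Accordingly, maximise AMI over subsets and cluster counts, with a prior rule for two-cluster solutions, which mirroring can create. Confirm stability by jackknifing, and report the peak's attributes and count.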